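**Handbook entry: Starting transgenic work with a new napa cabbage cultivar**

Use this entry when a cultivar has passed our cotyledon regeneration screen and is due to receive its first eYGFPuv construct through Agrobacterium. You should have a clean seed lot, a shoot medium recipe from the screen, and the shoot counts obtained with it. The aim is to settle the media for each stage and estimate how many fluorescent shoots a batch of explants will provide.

Screening counts come from uninfected tissue, so they overstate the yield after inoculation. Expect to lose about half.

1. Germinate sterilised seed on 50 µM tenoxicam. This can give about a third more shoots after infection, possibly by lowering defences beforehand.
2. Keep tenoxicam out of subsequent media, because supplying it with the bacteria or during shoot induction brings no apparent benefit.
3. Dip petioles for two seconds at an OD600 of 0.2, then co-cultivate in darkness for three days at 23 °C to allow DNA transfer.
4. Plate inoculated explants on the screening NAA concentration and several higher ones, since infection can raise the optimum. Keep cytokinin, silver nitrate and the antibiotic against Agrobacterium constant.
5. Omit kanamycin and hygromycin, which cost further shoots. Find positives under 365 nm light.
6. At 25–30 days, calculate total and positive shoots per explant. Record their origins, because shoots from one explant may share an event.
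7. Include solvent-only and uninfected controls, ideally with three replicates of 50 explants. Support for the pretreatment is limited, so confirm it in each cultivar.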